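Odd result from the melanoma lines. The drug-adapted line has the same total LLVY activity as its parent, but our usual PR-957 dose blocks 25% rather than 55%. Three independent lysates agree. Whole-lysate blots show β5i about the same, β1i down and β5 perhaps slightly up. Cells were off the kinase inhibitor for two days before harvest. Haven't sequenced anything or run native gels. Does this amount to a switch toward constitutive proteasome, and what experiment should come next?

Not yet. With β1i down and β5i unchanged, I'd first suspect more β1-β2-β5i intermediate proteasome. It can need more PR-957 than β1i-containing forms, so β5i surviving your usual dose would look constitutive. Next, label both lysates with an activity-based probe that resolves β5 from β5i, after a PR-957 titration (about 3 nM to 10 µM for 30 minutes). That separates the main explanations:

1. β5i is less sensitive to PR-957, as expected with more intermediates. Its labeling would persist at higher doses. If you dose intact cells, repeat in lysate to exclude efflux. The subtype difference isn't firmly established, so check for reduced β1i in immunoprecipitated β5i particles, and sequence PSMB8 only if the shift remains unexplained.
2. There is less active β5i relative to β5, a real partial switch. You would see a lower β5i to β5 labeling ratio with unchanged inhibitor potency. Whole-lysate blots can miss this by counting unincorporated precursor.
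3. More of the LLVY signal comes from other proteases. Labeling would look similar, but more activity would survive 1 µM epoxomicin. Subtract that background and recalculate.

Without a probe, run the same titration with LLVY, alongside purified constitutive 20S, and compare Ac-ANW-AMC with Ac-WLA-AMC cleavage. Extra inhibition above your usual dose, before constitutive 20S responds, suggests intermediates. A smaller sensitive component at the same potency supports a switch. Native gels blotted for β5, β5i and β1i would then confirm incorporation and reveal changes in 26S or PA28 complexes, which also affect LLVY rates.

Harvest at matched confluence, and include cells kept on drug and cells withdrawn for a week or two, since two days cannot distinguish stable adaptation from a lingering drug effect.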